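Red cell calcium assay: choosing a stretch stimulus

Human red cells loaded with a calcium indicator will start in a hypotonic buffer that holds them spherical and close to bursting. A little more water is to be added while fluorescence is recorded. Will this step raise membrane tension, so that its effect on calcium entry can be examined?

Yes. Swelling misleads in neutrophil-like cells lacking WAVE, whose volume about doubles without any detectable sustained gain in tether force. Reports differ by laboratory, so such cells call for your own force and volume measurements against a sham.

Red cells on the verge of bursting, however, have used up their spare membrane. Any further water must stretch the bilayer.

Dilute in small steps, hold external calcium constant, include a matched-buffer addition, and exclude cells that lose haemoglobin. Go ahead and treat the extra swelling as increased tension.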